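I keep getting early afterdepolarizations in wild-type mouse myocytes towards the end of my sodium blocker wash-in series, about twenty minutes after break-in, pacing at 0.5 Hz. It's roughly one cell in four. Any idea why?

My best bet is time in whole-cell, with dialysis eroding repolarizing currents and calcium handling. However, your highest dose also arrives when the cells are oldest, so potassium channel block is a close second, especially with flecainide, quinidine or propafenone. Ranolazine is also a suspect if you're using it, since 30 µM lengthens mouse ventricular APs despite blocking late sodium current. Pacing at 0.5 Hz is very slow for a mouse and can favor EADs either way.

To separate them, interleave 25-minute vehicle recordings with cells given the top dose about five minutes after break-in, followed by washout. Compare APD90, since an event in one cell in four takes many recordings to count reliably.

If vehicle cells lengthen too, finish within 10 to 15 minutes using one or two doses per cell, with fresh internal containing about 5 mM MgATP, kept on ice. For longer series, fall back on perforated patch with amphotericin B at around 240 µg/mL. If fresh cells lengthen reversibly in drug, lower the top dose, or compare with tetrodotoxin at 10 to 30 µM for cleaner sodium block. Pacing at 1 to 2 Hz may also help, though it increases use-dependent block.

Before patching again, check the affected traces for a drifting resting potential or falling input resistance. A failing seal adds depolarizing leak, so set a cutoff, such as 5 mV of drift, and apply it to every cell.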